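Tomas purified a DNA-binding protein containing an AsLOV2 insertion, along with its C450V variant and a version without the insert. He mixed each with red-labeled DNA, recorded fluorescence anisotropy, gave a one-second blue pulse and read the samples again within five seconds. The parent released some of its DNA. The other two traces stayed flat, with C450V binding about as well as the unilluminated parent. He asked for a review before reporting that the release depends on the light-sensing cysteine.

Tomas can keep C450V and proceed with the ordinary analysis.

Cysteine mutants become doubtful controls when cells are illuminated for hours and a reporter accumulates. Under those conditions, residual signaling can produce a response of tenfold or more, and Q513L is the better first choice. Tomas delivered a one-second pulse and measured binding directly. His assay has neither a prolonged exposure nor an accumulating product to magnify a weak response.

He should finish the work as follows.

1. Use matched protein and DNA concentrations for all three proteins, in a range where a change in affinity would alter the fraction bound.
2. Measure labeled DNA alone before and after the pulse. This gives the free-DNA baseline and shows whether the flash disturbs the dye.
3. Subtract the anisotropy before the pulse from the value after it for each sample, keeping the timing identical.
4. Repeat with independently prepared samples, and report the mean change and its spread.
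5. Confirm that the changes for C450V and the insert-free protein are within measurement noise, while the parent's change is clearly larger.
6. Show the absolute values too. C450V should bind like the dark parent, since a protein that never bound DNA would also give a flat trace.
7. State the pulse intensity, its duration and the delay before reading.

If the replicates agree with his first traces, he can report that rapid release requires Cys450 under these conditions. There is no reason to clone another mutant for that claim.

Reports on how completely cysteine mutants lock are mixed, so his own before-and-after comparison is the check that matters. The conclusion applies to this brief assay. If he later moves to overnight expression in cells, he should validate the control again with that readout and exposure.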